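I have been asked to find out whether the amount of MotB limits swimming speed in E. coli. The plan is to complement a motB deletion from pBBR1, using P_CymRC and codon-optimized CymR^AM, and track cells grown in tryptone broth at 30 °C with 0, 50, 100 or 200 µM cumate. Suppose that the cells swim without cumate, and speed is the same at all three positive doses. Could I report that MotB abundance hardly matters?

I would be treating the dose that I add as a measure of the protein that I get, through a regulator that has been made more sensitive. That kind of switch may be partly on at rest and fully on early. A flat response can then belong to the switch, and say little about the process downstream.

In my case, swimming at zero could reflect MotB made through leak. The three positive doses might all give much the same amount of protein. I could dismiss a real dependence without ever having sampled the range where it operates, so I couldn't make that claim.

CymR^AM carries S110G and A171V, and on pBBR1 these raise the baseline and narrow the graded range, E. coli included. I can't put a fold size on it, but I can remove the substitutions. I'll restore serine 110 and alanine 171 together, keeping P_CymRC and the codon-optimized gene, since that combination is the tightest tested. Then I'll use a solvent-only culture and doses from a few micromolar up to about 200 µM. I'll plot speed against MotB measured by western blot, and include the empty-vector deletion strain to reveal any swimming due to residual leak.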